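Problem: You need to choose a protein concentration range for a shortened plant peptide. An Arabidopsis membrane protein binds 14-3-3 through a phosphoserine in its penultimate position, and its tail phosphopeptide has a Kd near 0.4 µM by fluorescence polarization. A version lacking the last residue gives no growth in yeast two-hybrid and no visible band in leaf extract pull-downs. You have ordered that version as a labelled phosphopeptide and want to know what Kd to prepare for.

Prepare for roughly 1 to 10 µM, or about 3 to 25 times the parent's Kd.

Cause: The negative assays suggest a much weaker interaction, but both relied on cells to attach and maintain the phosphate. Losing the neighbouring residue can impair kinase recognition, and looser binding may expose the site to phosphatases. With excess 14-3-3 at concentration P, occupancy is about f × P/(Kd + P), where f is the phosphorylated fraction. Moderate losses in both factors can erase a signal. Synthesis restores f to essentially one.

Procedure:

1. Scale each variant from its own parent. Related tails can differ a hundredfold, so a shortened tail may bind more tightly than an intact relative.
2. Pilot an isoform that binds the parent strongly. Titrate about 10 nM labelled phosphopeptide with 1 nM to 100 µM protein, and include unphosphorylated peptide as a control.
3. Fit signal = baseline + amplitude × P/(Kd + P), then add points around the fitted Kd.
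4. Compare parent and mutant in a short kinase reaction, because long incubations conceal rate differences. Estimate f in leaves on phosphate-affinity gels, with phosphatase-treated and serine-to-alanine controls.
5. If another phosphosite adjoins the motif, test singly and doubly phosphorylated peptides. A phosphate immediately upstream can push Kd to hundreds of micromolar.
6. Measure a weak but functional native tail by the same method. If the mutant binds at least as tightly, affinity alone cannot explain its failure, so examine phosphorylation and other partners.

Limits: The multiplier rests on just two related channel tails and is only a starting guess for plants. The wide pilot titration will show whether it holds. It does not apply to deletions that remove the phosphoserine.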